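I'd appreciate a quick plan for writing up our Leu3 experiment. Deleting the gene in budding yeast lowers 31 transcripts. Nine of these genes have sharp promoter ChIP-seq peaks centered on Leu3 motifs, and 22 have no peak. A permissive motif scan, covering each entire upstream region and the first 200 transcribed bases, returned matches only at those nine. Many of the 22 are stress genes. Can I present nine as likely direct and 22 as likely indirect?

Yes, go ahead with that split. An absent peak is misleading when a responsive gene carries the factor's motif, particularly near its start site, because ChIP can fail to register a site that is occupied. Such a gene would remain a candidate until tested another way. Your scan included both sides of the start site and allowed weak matches, yet found nothing at the 22. You therefore have no candidate sites for ChIP to have missed.

For the write-up, list each gene with its expression change, peak status and motif position. Describe the nine as likely direct, since dependence, binding and sequence agree. Describe the 22 as likely indirect, since they have neither a peak nor a motif. Put the motif model, score threshold and search window in the methods so that readers can see what supports the negative calls.

You can then run your usual pathway enrichment on the 22 and discuss a secondary stress response as a possible explanation. This classification needs no additional binding experiments.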